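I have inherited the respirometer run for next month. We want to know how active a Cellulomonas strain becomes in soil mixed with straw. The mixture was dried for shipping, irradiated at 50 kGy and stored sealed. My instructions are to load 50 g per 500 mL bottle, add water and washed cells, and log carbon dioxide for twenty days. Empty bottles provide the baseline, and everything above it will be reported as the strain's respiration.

The mixture was dry when it was irradiated, and drying generally makes cells harder to kill with radiation. Even 50 kGy could leave something like Deinococcus alive, surrounded by dead biomass to eat once I add water. Its carbon dioxide would look just like ours, and empty bottles cannot reveal it.

I have no good figure for how likely that is, so I will wet some mixture now, incubate it and plate it periodically, reading the plates for at least a week. If colonies appear, I will autoclave all the loaded, moist bottles shortly before inoculation, trying 123°C for 20 minutes, and test again.

The run itself needs replicate bottles of wetted mixture without cells for all twenty days. Sterile soil can release some carbon dioxide, so I will plate matching bottles throughout to distinguish that background from regrowth. I will also check final colonies from inoculated bottles by strain-specific PCR.

If only our strain turns up, I can subtract the background. Subtracting a living control would be unreliable, because survivors and inoculant compete.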